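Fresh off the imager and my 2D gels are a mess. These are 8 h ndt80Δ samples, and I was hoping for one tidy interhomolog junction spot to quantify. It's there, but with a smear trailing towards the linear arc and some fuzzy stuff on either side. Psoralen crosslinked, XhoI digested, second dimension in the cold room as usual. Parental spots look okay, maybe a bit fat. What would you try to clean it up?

That sounds like a normal 8 h ndt80Δ pattern, so there may be little to clean up. With parental XhoI fragments of different sizes, the two intersister junction species flank the interhomolog spot. The trail towards the linear arc probably includes single-end invasions and other heterogeneous intermediates, and multichromatid molecules can add signal at larger sizes.

Check those positions against the predicted sizes: interhomolog junctions at the sum of the parents, and intersisters at twice each parent. Then take an unsaturated exposure and quantify the interhomolog spot as a fraction of total hybridising signal, using consistent boundaries and local background subtraction. Score the flanking species separately. If the parentals are still fat on a short exposure, load about half as much next time, and run the first dimension longer if the spots overlap.

I would only suspect junction breakdown if a strong streak ends at parental-sized linears or varies between preps of the same culture. In that case, test crosslinking by heating and snap cooling a digested aliquot, since crosslinked fragments snap back to duplex. If they don't, use fresh psoralen and check the UV lamp. Handle the DNA gently and skip heat inactivation of XhoI.

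A 0 h or spo11 sample on your next gel will help, as real meiotic recombination signals should be absent from it.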